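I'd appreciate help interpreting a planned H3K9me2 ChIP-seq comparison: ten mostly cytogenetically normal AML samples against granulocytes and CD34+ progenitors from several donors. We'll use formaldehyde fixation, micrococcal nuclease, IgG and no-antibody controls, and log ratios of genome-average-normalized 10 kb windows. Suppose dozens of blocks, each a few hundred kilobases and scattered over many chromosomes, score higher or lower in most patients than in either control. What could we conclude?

Let's follow a stretch of DNA from the cell to its score. First, it may be present in extra or fewer copies, changing read counts without changing methylation. A single-copy gain or loss gives a log2 shift of about +0.6 or −1, which is large enough to matter, and karyotyping misses segments this small. But we'd need the same dozens of small lesions in most of ten patients. Cytogenetically normal AML typically carries very few, mostly differing between patients, so this could explain an occasional block at most.

Next we fix, digest and solubilize. Compact chromatin can stay in the pellet, while open chromatin can be overdigested and lost. Granulocytes are especially condensed, so a comparison against them alone would worry us. Here, though, the bias must separate AML from CD34+ progenitors too, at the same loci and in the same direction. That is less likely, and sequencing some digested input would check both recovery and copy number. IgG and no-antibody controls cover nonspecific carryover at the beads.

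Finally, we divide by the genome average. Any uniform gain or loss disappears, leaving each window's share of the signal. A region that holds steady while the rest falls will score higher, which limits our wording but still reflects redistribution.

We could conclude that these AML samples share large regions of relatively increased or decreased H3K9me2 compared with both normal populations. Absolute changes would need spike-in calibration, and whether the blocks silence genes or drive leukemia would need expression and perturbation experiments.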